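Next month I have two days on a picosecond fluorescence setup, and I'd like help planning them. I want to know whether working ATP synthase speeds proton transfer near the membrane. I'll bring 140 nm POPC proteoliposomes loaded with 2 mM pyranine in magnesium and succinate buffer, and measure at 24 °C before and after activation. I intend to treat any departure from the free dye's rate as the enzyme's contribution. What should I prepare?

Above all, prepare vesicles with no enzyme. Pyranine inside vesicles like yours already has an apparent rate near half the free dye's 9 ns⁻¹, and your calculation would assign that whole gap to the synthase.

For each batch, rehydrate 5 mg POPC in buffer with 2 mM dye and extrude through 100 nm pores. Finish any reconstitution, then desalt on a Sephadex G-25 NAP-10 column. Leftover outside dye would pull the decay back toward the free value.

Use 400 nm excitation and 470 nm detection. Fit the start of each trace with the instrument response, trying 5 ns⁻¹ as an adjustable first guess. The enzyme-free rate is your baseline, and even resting synthase may shift it a little.

Don't take the slow decay as evidence that the dye senses the surface. Membrane contact is only one candidate explanation, alongside the lumenal solution. Activation barely changes trapped pyranine's decay, whereas it accelerates transfer from tethered C12-HPTS severalfold. Spend day one measuring your filtered vesicles, and day two on the surface question with 1 mol% C12-HPTS.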